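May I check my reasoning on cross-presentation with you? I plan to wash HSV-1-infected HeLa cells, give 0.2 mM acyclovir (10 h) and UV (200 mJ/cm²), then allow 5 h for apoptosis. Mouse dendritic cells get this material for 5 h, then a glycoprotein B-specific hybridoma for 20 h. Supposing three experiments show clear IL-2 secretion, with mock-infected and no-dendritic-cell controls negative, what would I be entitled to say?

Let's follow the virus and its glycoprotein B through your steps, because the main alternative is that surviving virus infects the dendritic cells and they make the antigen themselves.

Washing removes most free virions, but plenty remain on and inside the HeLa cells. During the ten hours in acyclovir, viral DNA replication stalls, although existing particles stay infectious and some gB can still be made. The decisive step is therefore the UV. Assuming 254 nm light reaches an uncovered, thin layer of cells, 200 mJ/cm² is roughly tens of times the dose needed for a tenfold loss of infectivity. Even with some shielding, viral genomes are left full of transcription-blocking lesions. Over the next five hours, the equally damaged host cell is dying and is poorly placed to repair them or make new virus. The gB protein, however, remains perfectly usable as antigen.

The dendritic cell thus meets abundant ready-made gB and very few working genomes. It has 25 hours in total, enough to express gB if infected, but rare survivors would have to supply enough presenting cells to drive a clear hybridoma response. That is unlikely after this dose. Finding no plaques from the treated material would document the inactivation.

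Could the HeLa cells present the antigen themselves? They lack the mouse class I molecule that the hybridoma needs, and your no-dendritic-cell control agrees. Your mock control also argues against stimulation by dying cells alone.

You would be entitled to say that mouse dendritic cells cross-present gB acquired from HSV-1-infected, UV-treated HeLa cell material to a class I-restricted hybridoma. Keep the word "material", since the experiment doesn't distinguish apoptotic bodies from inactivated virions or released antigen, and it doesn't establish the processing route or priming of naive T cells.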